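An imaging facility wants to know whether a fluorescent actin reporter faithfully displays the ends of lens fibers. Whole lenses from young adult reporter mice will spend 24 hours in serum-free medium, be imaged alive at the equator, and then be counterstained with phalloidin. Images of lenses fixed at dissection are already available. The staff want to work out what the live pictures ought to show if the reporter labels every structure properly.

Set FGF2 to about 1 ng/mL before judging the reporter. An image shows only protrusions that survive culture. Rac drives those protrusions, and FGF opposes them. Zero FGF2 therefore yields extras, while 5–25 ng/mL, still far below explant differentiation doses, suppresses normal ones and tightens packing. Missing lamellipodia could then be mistaken for failed labeling.

It follows that the right dose is whichever best reproduces uncultured tissue. Since 1 ng/mL is a qualitative estimate, compare phalloidin images at 0, 0.5, 1 and 5 ng/mL with the dissection images, aligned at the fulcrum, seeking both smooth hexagons and posterior lamellipodia.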